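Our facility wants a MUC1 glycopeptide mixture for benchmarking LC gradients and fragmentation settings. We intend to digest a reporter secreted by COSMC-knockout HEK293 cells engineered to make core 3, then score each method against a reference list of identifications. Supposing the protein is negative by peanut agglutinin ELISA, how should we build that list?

A reference list inherits the omissions of its search, so genuine identifications could be scored as errors. This material gives minor MS identifications assigned as core 1, which apparently slip past the ELISA. Since experience differs from lab to lab, search your own digest for Hex1HexNAc1 (365.1322 Da) alongside Tn (203.0794 Da) and core 3 forms on serine and threonine. Since galactosylated core 3 matches core 1 plus Tn in mass, demand single-residue localization by electron transfer. For a standard that must lack core 1, an MS-checked C1GALT1-knockout product is workable. Otherwise, add the localized species to your reference.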